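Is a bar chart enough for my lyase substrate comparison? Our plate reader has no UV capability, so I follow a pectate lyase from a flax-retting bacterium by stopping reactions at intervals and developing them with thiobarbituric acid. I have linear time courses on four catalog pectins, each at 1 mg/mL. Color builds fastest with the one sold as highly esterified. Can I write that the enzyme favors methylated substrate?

Not yet, because two problems apply whichever detector you use.

Catalog pectins differ in chain length, and lyases often work faster on shorter ones. Length can even predict activity better than methylation, so your winner might just be the most fragmented product. Run all four on size-exclusion chromatography against pullulan standards to get their number-average molecular weights (Mn). Check the labels too: degree of methylation (DM) is the methanol released by saponification, as a molar percentage of galacturonic acid.

Four products cannot support a regression on both properties, which takes about fifteen. Instead, find three with similarly high Mn, near 0, 55 and 80% DM. Some lyases are indifferent to length, but matching spares you that assumption.

Your single concentration is the other problem. Methylation often moves Km much more than Vmax, so the bars could level out or swap order at another loading. Collect time courses for the matched three from 0.01 to 2 mg/mL, as far down as your color assay allows, and fit v = Vmax·S/(Km + S). Compare Km and Vmax/Km, and claim the preference only if these support it.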